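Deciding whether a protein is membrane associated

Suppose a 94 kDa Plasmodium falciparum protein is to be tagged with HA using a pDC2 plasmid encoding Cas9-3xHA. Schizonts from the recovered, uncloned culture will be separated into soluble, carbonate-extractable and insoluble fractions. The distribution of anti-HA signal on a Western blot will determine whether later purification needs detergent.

Give the target a tag other than HA. Cas9 expression can outlast drug selection, producing anti-HA bands near 168 and 95 kDa, so you could end up measuring the solubility of a Cas9 product. The untransfected parent lacks both bands and gives no warning.

Where HA is unavoidable, also load a line whose only HA-tagged protein is the same Cas9, and confirm its 168 kDa band on the whole membrane. Base the choice of detergent only on a band missing from both that line and the parent.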